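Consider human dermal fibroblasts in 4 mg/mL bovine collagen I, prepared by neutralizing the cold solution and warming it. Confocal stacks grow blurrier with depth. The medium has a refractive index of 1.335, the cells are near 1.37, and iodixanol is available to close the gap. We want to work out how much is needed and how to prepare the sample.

Blur arises as light crosses index boundaries. Since the medium's index is approximately 1.335 + 0.0016 × percent iodixanol, matching requires 0.035/0.0016, or about 22% w/v.

Solidity arises from fibril assembly, which as little as 3% iodixanol can block until it is removed. The optical requirement is seven times that, so a matched premix should stay liquid.

It follows that we must either crosslink covalently or separate the steps: gel at 37°C without iodixanol, then diffuse it in from isotonic medium. The latter route is inferred, so confirm that soaked gels still hold when tilted.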